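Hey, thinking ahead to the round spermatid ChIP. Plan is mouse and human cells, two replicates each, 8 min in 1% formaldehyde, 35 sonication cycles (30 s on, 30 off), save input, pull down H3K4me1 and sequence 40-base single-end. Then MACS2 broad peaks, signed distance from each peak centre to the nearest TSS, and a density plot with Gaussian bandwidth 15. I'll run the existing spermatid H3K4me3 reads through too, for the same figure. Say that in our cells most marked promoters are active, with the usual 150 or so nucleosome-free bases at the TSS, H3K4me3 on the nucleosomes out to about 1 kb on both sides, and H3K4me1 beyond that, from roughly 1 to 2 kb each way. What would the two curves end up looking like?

You should get one central hump for H3K4me3, at or near the TSS, and two humps for H3K4me1, at roughly −1.5 and +1.5 kb, with a trough between them.

That's because you're plotting peak centres, so each called domain contributes one point. MACS2 in broad mode will usually bridge a 150-base nucleosome-free gap, merging both H3K4me3 flanks into one domain centred near zero. The dip you'd see in read coverage therefore disappears. The H3K4me1 blocks are about 2 kb apart, too far to bridge with default settings, so each keeps its own centre. Distal enhancers will add low tails, and a 15-base bandwidth will add some jaggedness without changing either shape.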